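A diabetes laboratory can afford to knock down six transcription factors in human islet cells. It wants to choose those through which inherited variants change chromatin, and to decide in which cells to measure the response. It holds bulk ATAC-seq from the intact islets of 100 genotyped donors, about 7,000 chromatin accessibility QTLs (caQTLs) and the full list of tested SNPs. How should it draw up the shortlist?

A variant changes accessibility through a factor only where that factor is active. Suppose an alpha cell factor's motif is altered by a fraction b of control SNPs, and by b + d of caQTLs in alpha cell regions. If those regions hold a fraction f of all caQTLs and the baseline is b everywhere, the pooled rate is

f(b + d) + (1 − f)b = b + fd.

With f near one tenth, nine tenths of the excess disappears. A pooled shortlist therefore favors broadly active factors.

To recover d, define each cell type's regions from an independent islet single-cell ATAC atlas and test within them. Real baselines differ among cell types, so the non-associated control SNPs must come from those same regions.

For each motif and region set, count SNPs whose allelic scores differ by more than about 2, varying that cutoff. Compare caQTLs with controls by Fisher's exact test and correct across all combinations.

Combine these hits with the pooled hits and merge redundant motifs. Choose six factors expressed where the affected regions are open, and assay those cells. The knockdowns then test what motifs can only suggest.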